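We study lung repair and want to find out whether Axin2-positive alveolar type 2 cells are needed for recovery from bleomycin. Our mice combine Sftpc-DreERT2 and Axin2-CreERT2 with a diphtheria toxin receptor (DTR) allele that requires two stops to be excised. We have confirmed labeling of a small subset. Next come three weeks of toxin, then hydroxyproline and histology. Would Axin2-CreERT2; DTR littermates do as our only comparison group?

I would make Sftpc-DreERT2; DTR littermates the priority. Estimate unintended killing for each driver as population size × fraction recombined × chance of lethal leak. The Sftpc driver strips one stop from type 2 cells generally, so even rare read-through of the other could expose the epithelium to weeks of injury. Repeated loss of type 2 cells can itself cause fibrosis. Your proposed controls would largely avoid it, and you might credit the difference to the Axin2 subset.

Give both groups the same tamoxifen, bleomycin and toxin, and disclose that Axin2 knock-in and Cre effects are unmatched. Axin2 is also expressed in lung mesenchyme, so count what that driver recombines. If the populations prove similar in size, make room for both single-driver groups.

The concern comes from limited liver observations, and leak is unconfirmed. Check it by giving induced Sftpc-DreERT2; DTR mice the full course of toxin or vehicle without bleomycin, then measuring cell death and collagen. If background rivals your expected effect, use another ablation system.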